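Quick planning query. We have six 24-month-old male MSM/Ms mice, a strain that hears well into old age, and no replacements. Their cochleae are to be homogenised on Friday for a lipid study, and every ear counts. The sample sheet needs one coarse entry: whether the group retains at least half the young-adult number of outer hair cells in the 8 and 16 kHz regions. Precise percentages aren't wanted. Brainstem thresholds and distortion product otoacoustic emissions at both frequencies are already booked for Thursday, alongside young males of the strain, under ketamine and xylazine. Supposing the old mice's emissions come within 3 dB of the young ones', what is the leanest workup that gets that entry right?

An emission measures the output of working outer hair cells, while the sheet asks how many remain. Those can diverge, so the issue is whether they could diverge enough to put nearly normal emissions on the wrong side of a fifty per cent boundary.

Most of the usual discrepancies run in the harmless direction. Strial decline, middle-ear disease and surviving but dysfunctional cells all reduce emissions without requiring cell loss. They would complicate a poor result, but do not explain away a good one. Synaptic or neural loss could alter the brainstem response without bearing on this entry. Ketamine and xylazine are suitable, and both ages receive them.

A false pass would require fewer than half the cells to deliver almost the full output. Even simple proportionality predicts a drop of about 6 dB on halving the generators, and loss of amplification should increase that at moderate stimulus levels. But what if the emission is not proportional to the local cell count? Survivors might sustain the response, or healthier basal cells might supply part of it. The recordings would look the same either way, so the 6 dB figure is a property of an untested model. After Friday there would be no way to test it.

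That leaves the size of the error open, and only experimental findings in ageing cochleae supply it. In mice that hear well late in life, low- and mid-frequency emissions can remain near young values even where half to three quarters of the outer hair cells have disappeared. Why is unknown, and the evidence is not broad. Still, a false pass is a live possibility, and a few counted ears would expose it.

Keep three old cochleae, from different mice, out of the homogenate and fix them after Thursday's session. Count outer hair cells in labelled whole mounts at the 8 and 16 kHz places, using young males as the reference, and let that decide the entry. Homogenise the remaining nine. Even with emissions within 3 dB, the answer may well be no.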